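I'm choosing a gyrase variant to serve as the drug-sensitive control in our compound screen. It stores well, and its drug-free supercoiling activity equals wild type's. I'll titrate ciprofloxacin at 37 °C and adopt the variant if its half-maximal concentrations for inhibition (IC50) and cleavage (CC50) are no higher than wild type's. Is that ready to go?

Most people would worry about a half-dead preparation, but your matched activity answers that.

I'm more interested in "half-maximal", which measures each enzyme against itself. Such relative numbers mislead when the yardstick changes too. Calcium imagers meet this when they divide two dye signals that fade at different rates, so that the ratio drifts while calcium stays constant.

Your yardstick is the cleavage plateau. If it has dropped, you could adopt a resistant control that barely responds on screening days.

A variant can lose most of its drug-induced cleavage with IC50 unchanged and CC50 actually lower, so add one criterion first. Take both enzymes to saturating drug, with equal enzyme and DNA. Measure linear plasmid as a percentage of input and subtract each enzyme's own no-drug value. Adopt the variant only if that net plateau, as well as its potency, holds up against wild type across replicates.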